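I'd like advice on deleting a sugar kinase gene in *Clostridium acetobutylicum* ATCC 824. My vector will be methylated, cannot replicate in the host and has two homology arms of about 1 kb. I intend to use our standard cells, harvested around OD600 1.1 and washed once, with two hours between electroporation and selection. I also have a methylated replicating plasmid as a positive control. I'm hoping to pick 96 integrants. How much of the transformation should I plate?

Plate all of it, and lower your target. This vector must both enter a cell and recombine to give a colony, so it needs efficient delivery, and your standard preparation may leave you short.

The workable approach is to harvest at OD600 0.2–0.25, wash twice in ice-cold anaerobic sucrose-phosphate buffer and add DMSO to 10% (w/v). Pulse 590 µL of cells with at least 10 µg of vector at 2.0 kV, 25 µF and infinite resistance. Recover anaerobically in 2×YTG at 37°C for four hours or longer. Leave nothing out, since it isn't known which change matters most.

With replicating plasmids, this combination can outperform the classic method about 3,000-fold. Labs don't all get that result, so use your control plasmid to compare the two, calculating colonies ÷ (µg of DNA × fraction plated). Switch permanently only after a clear win in two batches, and otherwise keep your standard cells.

For a non-replicating vector with 1 kb arms, plan on just ten to twenty colonies even with the full procedure. Concentrate the recovered cells, spread the entire suspension and screen every colony by PCR.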